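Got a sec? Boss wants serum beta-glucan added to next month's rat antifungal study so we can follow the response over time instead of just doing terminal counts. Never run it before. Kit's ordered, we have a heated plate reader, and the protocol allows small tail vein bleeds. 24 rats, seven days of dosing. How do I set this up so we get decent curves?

Run a small pilot first to find your dilutions, because infected rat sera can be far above the kit's range. Use a few infected and uninfected sera neat, 1:10 and 1:100 in glucan-free water, and check spike recovery. This won't suit Cryptococcus or Mucorales, which release little glucan.

- Bleed before infection, just before the first dose, and on days 2, 4 and 7. About 150 microliters each time is enough, within your protocol's cumulative limit.
- Include infected vehicle controls and a few uninfected, drug-treated rats to show background.
- Use certified glucan-free tips, tubes and plates. Keep gauze and cotton off the bleed site, and test the drug and vehicle, since cellulose filters can shed glucan.
- Let the blood clot, spin promptly, and freeze two aliquots at -80°C. Avoid milking the tail, as hemolysis interferes.
- Confirm that your reader does kinetic reads. Fungitell uses 5 microliters of serum per well, read at 405 nm for 40 minutes at 37°C, but follow your kit's insert.
- Run duplicates, keeping each rat's series on one plate with standards and a pooled control. Your 120 samples will need about four plates plus the pilot and repeats, so check the order.

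Plot log concentrations for each rat, and keep the terminal counts. Glucan clears slowly, so an effective drug may only flatten the rise within seven days.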